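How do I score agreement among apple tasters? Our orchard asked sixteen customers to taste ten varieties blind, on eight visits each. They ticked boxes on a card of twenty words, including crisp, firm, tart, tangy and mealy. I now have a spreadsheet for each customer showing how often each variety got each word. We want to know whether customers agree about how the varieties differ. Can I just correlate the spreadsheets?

You can, but the answer will depend heavily on whether they share a vocabulary. If one customer separates two apples with "tart" and another with "tangy," a cell-by-cell comparison misses their agreement. Adjusting for how often each person ticks each word will not help, as the contrast still falls under separate headings.

Ask instead how far apart each customer places the varieties. Convert counts to proportions and run a separate principal component analysis per customer, with centering on and scaling off. Keep enough components for 95% of the variance, then take the straight-line distance between every two varieties. Ten varieties give 45 distances. Leave out each apple's zero distance from itself, which would inflate the result. Now correlate those 45 numbers between every two customers and report the mean, with your spreadsheet correlation beside it.

Plot the distances too. One very mealy apple could account for most of the agreement, so try again without any such outlier. Evidence for this approach is limited, and you could check it by having customers rate directly how different some pairs taste.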